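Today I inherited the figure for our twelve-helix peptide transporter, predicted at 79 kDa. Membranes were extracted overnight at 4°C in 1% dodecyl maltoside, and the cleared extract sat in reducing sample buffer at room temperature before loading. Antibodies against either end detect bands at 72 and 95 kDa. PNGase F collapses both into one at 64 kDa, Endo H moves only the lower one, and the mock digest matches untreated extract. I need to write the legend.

With this many helices, I check the handling before naming anything. Direct SDS extraction and heating, even at 65°C, can create a discrete aggregate that looks like a glycoform sitting just above the monomer. Had these samples been treated that way, I would want a gentle preparation beside them.

They were extracted cold in mild detergent and loaded unheated, however, so that cause is absent. The unchanged mock also tells me that the digestion conditions created no bands. I can read the enzymes in the normal way.

Both bands fall to the same position with PNGase F, so they are one chain carrying different N-glycans. Endo H sensitivity marks the 72 kDa band as the immature form, and resistance marks the 95 kDa band as the Golgi-processed form. The stripped chain runs below prediction, which is common for hydrophobic proteins, and detection from both ends supports its being full length.

I will write "complex-glycosylated", "core-glycosylated" and "deglycosylated" from top to bottom, state the extraction conditions, and send the figure on.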